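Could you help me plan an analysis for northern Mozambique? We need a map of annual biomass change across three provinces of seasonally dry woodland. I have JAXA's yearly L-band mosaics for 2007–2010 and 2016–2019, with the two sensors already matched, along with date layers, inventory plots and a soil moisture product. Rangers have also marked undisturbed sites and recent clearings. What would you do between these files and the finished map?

I would spend most of the effort deciding which years to trust in each place. Neighbouring paths were acquired on different days, so differencing can reveal bands of false gain or loss. Your moisture product may explain little of this, probably partly because JAXA has already adjusted the paths. Equal averaging merely weakens the bands.

1. Make 16 change maps by pairing every early year with every late year. Use one-hectare linear power and 100 × (late − early)/(early × years elapsed).

2. Lay out a window covering three or four paths or more, so real clearing has little influence. Try 240 km across track by 90 km along it.

3. Inside it, group each map's pixels by the days separating their acquisitions. Each group represents a path combination.

4. Record every group's 25th and 75th percentiles of change, which reveal large anomalies. For subtler ones, record the proportion of pixels above 10 Mg C/ha whose change exceeds the median across all pairs.

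5. Compare all groups from all pairs in that window. Flag any that fall below the 10th or above the 90th percentile on any measure.

6. Advance the window by one-third in each direction and repeat. Exclude a location from a pair when more than half its windows flag it.

7. Form full-resolution composites as Σ(weight × backscatter)/Σ(weight), where a year's weight is its number of remaining pairs at that pixel. Treat dates identically.

8. Apply your biomass calibration, subtract, and divide by the gap between weighted dates. Model weighted standard error against backscatter at the undisturbed sites, then propagate it together with calibration error.

9. Confirm that seams weaken, undisturbed sites change little and the rangers' clearings survive. Try other windows and cutoffs, and consider removing any extensively banded year.

The accuracy advantage over moisture correction is unquantified, so compare both at your reference sites. Screening cannot reveal a bias common to a whole period, and composites can hide brief disturbances. Leave out dense forest, because the signal saturates around 50–75 Mg C/ha.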